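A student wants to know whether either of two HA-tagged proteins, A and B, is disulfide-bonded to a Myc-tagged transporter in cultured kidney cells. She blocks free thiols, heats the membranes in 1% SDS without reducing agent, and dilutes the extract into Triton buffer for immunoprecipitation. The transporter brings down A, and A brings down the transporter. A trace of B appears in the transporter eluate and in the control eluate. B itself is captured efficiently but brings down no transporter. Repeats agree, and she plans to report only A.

**1. When would it be a mistake to reject a protein because its reverse pull-down failed?**

It would be a mistake when identifying subunits of an intact, mildly solubilized membrane complex. Real subunits can co-precipitate in only one direction, possibly because a tag is buried or the assembly separates during capture. Co-migration on native gels should then lead the decision, supported by specific recovery in either direction. An untagged control is needed because anti-HA alone can give a large, complex-like band. Detergent can also strip one subunit, so a missing native band calls for less detergent before retagging, exclusion or a verdict of mere association. Experience varies among labs, and these effects need checking for each complex.

**2. Does that concern apply to this experiment?**

No, because she heated the membranes in SDS before capture. That treatment unfolds proteins and takes noncovalent assemblies apart, leaving no folded complex to hide a tag. The link she is asking about is covalent, so detergent and nonreducing washes will not release the partner. A disulfide-bonded pair should therefore be recoverable through either member. Native gels and a detergent series would address membership in a larger assembly, which is a different question.

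**3. How should she finish, and what can she report?**

She should proceed with the ordinary reciprocal analysis. First, she confirms that both proteins are present in each input and that each antibody captures its own target. Next, she compares partner recovery with a control lacking the captured tag. Finally, she runs the eluates on SDS gels with and without reducing agent. A linked pair should give a slow band carrying both tags, which resolves into separate proteins on reduction.

If A behaves this way, she can report it as disulfide-linked to the transporter. B is at background in one direction and negative in the other, so she is right to leave it out.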